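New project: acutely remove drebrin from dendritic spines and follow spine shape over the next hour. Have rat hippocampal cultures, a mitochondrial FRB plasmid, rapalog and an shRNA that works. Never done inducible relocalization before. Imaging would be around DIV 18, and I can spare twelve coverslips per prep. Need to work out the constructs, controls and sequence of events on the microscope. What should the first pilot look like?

First test whether drebrin leaves spines quickly enough, since actin binding may slow or prevent capture.

1. Build shRNA-resistant drebrin-mCherry-FKBP, and check that your FRB carries T2098L, which rapalog AP21967 requires.
2. Around DIV 13, cotransfect shRNA, GFP fill, anchor and cargo, starting at 3:1 anchor to cargo.
3. Assign four coverslips to rapalog and two each to vehicle, rapalog without anchor, rapalog with tag-only cargo (no shRNA), and staining for knockdown and rescue.
4. At 37°C, choose dim cells with normal spines and take z-stacks every five minutes, for 15 minutes before and 60 after adding 500 nM rapalog.
5. Measure spine drebrin loss, taking shape from GFP.

If little reaches the shaft mitochondria, increase the anchor and image longer. If drebrin still stays while tag-only cargo moves, actin may be holding it. Try releasing it with a brief latrunculin A pulse, keeping rapalog present during and after washout. This may not work in neurons and itself alters spines, so include a matched pulse without rapalog.

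Test the plasmids in HEK cells first to save neurons.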